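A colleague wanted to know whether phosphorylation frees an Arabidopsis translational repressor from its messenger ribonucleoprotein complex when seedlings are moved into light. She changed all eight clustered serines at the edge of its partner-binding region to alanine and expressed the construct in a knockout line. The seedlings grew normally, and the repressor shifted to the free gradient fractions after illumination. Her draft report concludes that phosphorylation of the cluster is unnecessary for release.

**Review:** This mutant alone cannot support that conclusion. Eight alanines might loosen the repressor enough to bypass phosphorylation, whereas fewer could preserve binding and reveal a block.

Mutate just the serines best supported by conservation, kinase consensus and mapped sites. If none stand out, mutate each half of the cluster and an overlapping middle group. Run these beside the wild type and full mutant, and follow the line with the largest bound fraction.

How often this bypass occurs is unknown. Easier salt extraction of the eight-alanine protein would support it here.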